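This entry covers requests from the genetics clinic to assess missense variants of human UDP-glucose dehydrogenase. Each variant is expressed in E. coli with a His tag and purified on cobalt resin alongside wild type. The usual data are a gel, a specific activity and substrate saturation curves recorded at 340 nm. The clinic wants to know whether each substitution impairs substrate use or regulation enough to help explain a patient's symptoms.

1. **Do not compare routinely purified batches.** They retain the bacterial inhibitor UDP-4-keto-xylose even after gel filtration. It creates a lag and inflates Km, so unequal carryover could mimic or conceal a defect despite normal gels and specific activities.
2. **Strip every protein before elution.** Run 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2, through the column until the 260 nm peak ends. Omit glycerol, which lowers this buffer's pH. Check that each variant tolerates the wash, since damage would also resemble a defect.
3. **Measure what remains.** Elute, dialyze away the imidazole and scan a sample at about 7 mg/mL. Boil it for one minute, cool, spin and scan the supernatant. Divide nucleotide (supernatant A262/9,820) by subunits (decrease in A280/50,600), using 1 cm absorbances. Wash longer unless the result is near zero.
4. **Test the wild-type control.** It should lag only after inhibitor is added back, using 1 µM UDP-xylose for five minutes. This shows that regulation survived.
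5. **Report kinetics from verified batches only.** Differences can then be attributed to the substitution.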